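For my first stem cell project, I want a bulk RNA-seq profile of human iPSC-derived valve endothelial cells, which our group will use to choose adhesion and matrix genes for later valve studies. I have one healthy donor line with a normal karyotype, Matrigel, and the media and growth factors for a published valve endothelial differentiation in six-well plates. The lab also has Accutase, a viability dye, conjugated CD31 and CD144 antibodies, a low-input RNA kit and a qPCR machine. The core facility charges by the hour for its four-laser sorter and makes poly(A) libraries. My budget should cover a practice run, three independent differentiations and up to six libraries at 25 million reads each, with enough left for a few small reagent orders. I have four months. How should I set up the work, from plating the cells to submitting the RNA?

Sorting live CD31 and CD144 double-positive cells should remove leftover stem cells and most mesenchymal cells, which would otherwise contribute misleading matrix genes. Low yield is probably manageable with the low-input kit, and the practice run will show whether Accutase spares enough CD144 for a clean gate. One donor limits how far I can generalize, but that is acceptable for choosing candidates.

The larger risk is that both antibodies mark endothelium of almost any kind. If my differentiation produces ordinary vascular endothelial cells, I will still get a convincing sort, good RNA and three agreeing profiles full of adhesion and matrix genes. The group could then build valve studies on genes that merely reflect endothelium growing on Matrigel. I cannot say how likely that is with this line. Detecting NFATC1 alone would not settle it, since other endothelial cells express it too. What if only some of the sorted cells are vascular? Valve markers would still look enriched, yet a one-fifth share would nearly triple a gene expressed tenfold higher in vessels. I therefore need to separate the subtypes before lysis.

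Reasoning cannot name the antibodies for that. Experimental results suggest that vascular cells commonly appear and carry CLDN5, while endocardial and valve cells carry LEPR with little CLDN5. NPR3 is unsuitable because valve endothelium lacks it.

In month one I will run the published protocol on Matrigel and try sorting live CD144+ singlets into LEPR+ CLDN5− and CLDN5+ fractions, since this gate is little tested across lines. The antibodies must recognize extracellular epitopes, so I will include live vascular cells as a CLDN5 positive control. Once qPCR for LEPR and CLDN5 confirms separation, I will collect both fractions from three differentiations, extract them together and submit six poly(A) libraries. The group will get an endocardial-enriched profile with a matched vascular comparison.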